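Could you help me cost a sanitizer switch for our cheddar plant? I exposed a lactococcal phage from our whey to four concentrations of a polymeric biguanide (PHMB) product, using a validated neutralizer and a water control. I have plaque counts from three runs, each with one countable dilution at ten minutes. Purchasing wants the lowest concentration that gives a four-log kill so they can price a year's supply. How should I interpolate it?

Each plaque grows from one infectious unit, which may be a single phage or a whole clump. PHMB can clump intact phages, and clumps of 100 would mimic two logs of kill, making your dose look better than it is. Neutralizer validation misses this because its phage never meets active PHMB. The evidence for clumping is limited, so check your product before interpolating.

1. Repeat the three runs, sampling before addition and at 2, 10, 20 and 30 minutes. Immediately dilute each sample 50-fold into neutralizer.
2. Plate consecutive tenfold dilutions beyond the first expected blank.
3. Calculate each titer separately as plaques × 50 ÷ (mL plated × dilution).
4. Confirm that counts drop tenfold per step and that titers never rebound beyond the water control's scatter.

If either check repeatedly fails, fit no curve. Tell purchasing that inactivation is not quantifiable and aggregation is suspected. If both pass, interpolate a dose for reduction in plaque-forming units only, since stable clumps could pass too. Seek electron microscopy and test several isolates before ordering.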